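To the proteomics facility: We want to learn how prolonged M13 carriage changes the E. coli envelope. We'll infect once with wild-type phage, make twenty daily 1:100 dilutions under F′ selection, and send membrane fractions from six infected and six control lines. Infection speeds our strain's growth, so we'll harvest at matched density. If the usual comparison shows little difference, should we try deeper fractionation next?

Before buying more depth, consider that your treatment is applied once and must then copy itself through some 130 generations. Anything inherited imperfectly, and not required for survival, may be missing by harvest.

M13 can be lost from most lines passaged this way, probably because its copy number falls and phage-free daughters appear. Neither the growth benefit nor selection for F′ guarantees against this. We might therefore be comparing two largely uninfected groups, and you would underestimate what carriage does to the envelope.

Test for the phage first, and don't rely on growth, which can stay fast without it. Spot 2 µl of each line's filtrate on soft agar seeded with susceptible ancestor. Check negative lines by PCR, since defective or integrated genomes can linger.

If it has gone, restart with about 1% uninfected ancestor added at each transfer, controls included. Better still, do so from the outset, as this can maintain the infection. At similar culture densities, match each volume of transferred culture with an equal volume of a 1:100 dilution of ancestor, grown overnight from frozen stock. Repeat the spots every five passages, including on the cultures you send us.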